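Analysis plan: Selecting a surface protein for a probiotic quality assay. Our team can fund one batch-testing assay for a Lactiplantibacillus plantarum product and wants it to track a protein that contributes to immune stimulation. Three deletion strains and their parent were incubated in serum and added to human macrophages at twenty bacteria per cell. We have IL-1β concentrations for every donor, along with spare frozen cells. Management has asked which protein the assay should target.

We will defer ranking until we know how many bacteria entered the cells. A deletion that increases ingestion, especially after serum opsonization, could hide a useful target. One that reduces ingestion could make a weak stimulant look important. The existing readings cannot separate these cases.

1. Each donor's cells will receive all four strains, with and without opsonization, in one experiment. Opsonization can dampen IL-1β even while raising ingestion, so mutants will be compared with the parent within each condition. We will plate the inocula and check growth in the assay medium.
2. After brief centrifugation and 30 minutes of contact, wells will receive one hour of antibiotics confirmed to kill every strain.
3. We will wash, gently lyse, and count colony-forming units (CFU). Percent uptake will be 100 × intracellular CFU / inoculum CFU.
4. Companion wells will remain in antibiotics and supply both supernatant and later counts. Percent survival will be 100 × later CFU / initial intracellular CFU.
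5. We will stain bacteria in different colors before and after permeabilizing the macrophages. Those bearing only the second color are internal, including dead ones that plating misses.
6. Every strain and condition will be tested with and without cytochalasin D, with blockade verified by staining. If release persists unchanged, we will not explain it by uptake, since extracellular bacteria can also stimulate it.
7. We will titrate inocula to obtain overlapping intracellular loads. The primary outcome will be the within-donor difference between mutant and parent IL-1β at matched load. We will not substitute cytokine per CFU, which assumes linearity.

The protein whose deletion gives the largest consistent deficit on that outcome will advance. A deficit confined to unopsonized wells will not alone establish masking. Where uptake, survival, and release all match, we will report no detectable contribution at comparable load, acknowledging that redundant stimuli could conceal activity.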